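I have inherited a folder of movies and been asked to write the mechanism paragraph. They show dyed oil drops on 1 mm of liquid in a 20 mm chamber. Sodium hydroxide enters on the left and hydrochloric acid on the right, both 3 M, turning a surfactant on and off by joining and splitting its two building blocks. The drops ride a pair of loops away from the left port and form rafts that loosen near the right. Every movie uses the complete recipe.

What catches my eye is 3 M. Those solutions are roughly 1.12 and 1.05 g/mL, and a millimetre of liquid is deep enough to overturn. Putting depth, width and water's viscosity into Δρgh³/(48μL), I get about 0.7 mm/s before dilution. I was ready to write "Marangoni flow", but the loops might be there without any surfactant. I cannot dismiss buoyancy by direction either, with two heavy streams entering a lighter bath.

I really have two things to explain, loops and rafts, and I need new movies. I will drop one building block, then the other, leaving the acid, base, depth and pump settings alone. Each movie gets a two-minute velocimetry average and a separate record of where rafts form and loosen. If only the rafts vanish, that is what I credit to the surfactant, along with any change in speed. I will also swap the ports.

Even then I can only call buoyancy plausible, since heat and salt gradients remain. I will equalise feed and bath densities with something barely surface-active and see whether the loops fade.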